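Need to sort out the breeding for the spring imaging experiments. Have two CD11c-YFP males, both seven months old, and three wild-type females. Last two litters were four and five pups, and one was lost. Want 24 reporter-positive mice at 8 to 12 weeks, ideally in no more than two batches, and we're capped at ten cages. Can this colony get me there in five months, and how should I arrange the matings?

Probably not with three females. If the males are hemizygous, you need about 48 weaned pups, and two rounds would give roughly 20. Check their zygosity, since homozygotes would halve the requirement.

Order five or six wild-type females aged 8 to 10 weeks now. Rotate pairs through each male's cage weekly, then house them together to litter, if permitted. Remate at weaning for batch two, with all conceptions by week ten. Using both sexes, expect about 12 positives per batch.

Budget six breeding cages and four for weanlings, genotyping before weaning so you keep only positives. Provide nesting material and leave newborns undisturbed.

Your males are aging, so check plugs and add a younger male if neither plugs within a week. If batch one falls short, buy age-matched reporters.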